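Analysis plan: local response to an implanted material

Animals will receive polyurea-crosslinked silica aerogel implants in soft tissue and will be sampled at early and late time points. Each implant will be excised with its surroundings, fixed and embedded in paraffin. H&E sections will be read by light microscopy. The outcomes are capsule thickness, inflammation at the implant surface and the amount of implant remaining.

All sections will be mounted on egg albumin-coated glass, and the histology request will state this explicitly. Although the aerogel withstands embedding and cutting, it detaches readily from poly-L-lysine, silane and Superfrost slides as staining begins. The resulting hole could pass for resorption, and cells carried away with the implant could lower inflammation scores.

1. Implant presence, dimensions and condition will be logged at excision.
2. Sections will be cut at 5 µm, with extras to allow for uneven slices.
3. Because evidence for albumin is sparse, a pilot section and unimplanted aerogel will be stained first. Both will be examined before dewaxing and after coverslipping. Absence at the first examination will prompt a review of cutting and transfer, and loss between examinations will prompt a review of adhesion.
4. The batch will proceed once retention is confirmed, and the reader will be told the coating.

Wherever aerogel is missing, the block will be recut. Failing that, only undisturbed tissue will be graded. An empty space alone will never count as degradation.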